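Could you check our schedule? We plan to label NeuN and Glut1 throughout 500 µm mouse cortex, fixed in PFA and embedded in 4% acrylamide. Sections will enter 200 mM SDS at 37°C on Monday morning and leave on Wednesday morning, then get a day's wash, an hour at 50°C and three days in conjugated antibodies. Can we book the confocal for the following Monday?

Your booking depends on a treatment that helps up to a point and can harm beyond it. The harm requires overshooting. With SDS, antibodies can label less deeply by the third day, probably because epitopes suffer. Experience varies between labs, so longer schedules need checking against each antibody's depth profile, since transparency won't tell you.

Monday to Wednesday, however, is 48 hours, within the one to two days that suit both your targets under these conditions. Keep your schedule. Wash until Thursday, heat, and stain at room temperature with 5 µg/mL antibody until Sunday. Rinse from Sunday morning until evening, soak overnight in refractive index matching solution for at least 12 hours, and image on Monday afternoon, or on Tuesday if you want a full day's rinse.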